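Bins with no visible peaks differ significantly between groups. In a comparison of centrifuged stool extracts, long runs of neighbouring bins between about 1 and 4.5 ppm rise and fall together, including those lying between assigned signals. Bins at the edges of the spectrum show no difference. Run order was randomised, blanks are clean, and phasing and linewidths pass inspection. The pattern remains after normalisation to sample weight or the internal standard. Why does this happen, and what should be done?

Those bins are probably measuring broad signals from soluble mucins, polysaccharides, proteins or lipid aggregates, which survive centrifugation. One hump lifts many bins together, and normalisation only rescales it. The unaffected edges and clean blanks argue against an instrumental offset, so the group difference may be real biology.

Overlay the group means at high vertical gain, then run a few samples per group with CPMG (about 80 ms) or after filtration through prewashed 3 kDa membranes. Loss of the hump supports large molecules or aggregates, and a diffusion-edited spectrum shows them directly.

For metabolite comparisons, subtract a background, such as a running local minimum, from each spectrum or fit the peaks, then redo the normalisation and statistics. Use one window width, tuned to match the filtered baselines. If that is unreliable, ultrafilter all samples, since methanol/chloroform extraction can leave the hump. Keep the background area as a separate variable, and recheck that earlier hits in that region survive nearby widths and appear in filtered aliquots.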